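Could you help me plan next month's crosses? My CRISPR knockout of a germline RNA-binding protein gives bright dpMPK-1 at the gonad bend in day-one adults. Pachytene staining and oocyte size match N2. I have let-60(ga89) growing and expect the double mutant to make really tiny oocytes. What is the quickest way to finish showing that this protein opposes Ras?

Be ready for suppression. Ras-driven small oocytes are linked to early pachytene activation, which your knockout lacks. Loss of rskn-1 also brightens the bend, yet suppresses activated Ras and enhances weak mpk-1.

Build doubles with both let-60(ga89) and mpk-1(ga111), and measure oocytes beside the singles and N2 at 20 and 25 °C. If Ras oocytes recover and mpk-1 oocytes enlarge further, your protein promotes this output. The opposite pattern supports your model. Avoid lip-1 as a benchmark until you have checked its bend staining and oocytes, since labs dispute its direction.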